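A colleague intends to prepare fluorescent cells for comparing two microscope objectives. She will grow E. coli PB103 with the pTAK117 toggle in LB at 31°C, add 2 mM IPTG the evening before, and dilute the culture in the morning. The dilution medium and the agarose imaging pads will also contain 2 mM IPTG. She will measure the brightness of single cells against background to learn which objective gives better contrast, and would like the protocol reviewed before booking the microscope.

The induction step is sound. The concentration would deserve a second look if these cells had to remember a short encounter with IPTG after it had been washed away. In that setting, 2 mM fails to register 30 minutes and can fail at an hour, although five times as much switches about a third to a half of the population in 30 minutes. Anyone seeking the shortest effective exposure therefore has to vary concentration along with time.

Here the inducer is present in the overnight culture, the dilution medium and the pads. The cells are induced continuously, which is exactly the condition under which 2 mM works, so a concentration series would add labour without helping her choose an objective.

She should carry an uninduced culture through the same handling, on IPTG-free pads, to establish what an off cell looks like. Both objectives should be tested on the same induced culture, with fresh fields each time so that bleaching favours neither. The protocol is approved with 2 mM throughout.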